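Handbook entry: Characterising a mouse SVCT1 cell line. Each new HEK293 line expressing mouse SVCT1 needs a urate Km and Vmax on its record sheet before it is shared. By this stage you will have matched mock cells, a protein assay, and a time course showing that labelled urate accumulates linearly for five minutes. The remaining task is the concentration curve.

Uptake curves bend only as transporters approach saturation, and for SVCT1 that takes more urate than neutral buffer readily dissolves.

1. Plan to use pH 10, expecting essentially full five-minute activity. Do not mark it down for dianion formation or alkaline stress, because those deductions can underestimate uptake more than twofold.
2. Test 10 µM labelled urate in sodium-matched Krebs–Ringer at pH 7.4 and at pH 10 (20 mM CAPS). The supporting evidence is too thin to exclude modest changes.
3. Calculate clearance as (cell counts/mg protein/min)/(medium counts/µL). Subtract mock clearance separately at each pH, because background may differ.
4. Proceed if cells remain intact and the clearance ratio, judged with its confidence interval, is close to one. Failing that, record neutral clearance at soluble concentrations.
5. Extend the alkaline series to 1.5 mM, which is workable at this pH. Convert to rates with v = clearance × S, and fit v = Vmax × S/(Km + S).
6. Write "pH 10" beside both constants, because they could have shifted together. Use pH 7.4 for physiological work.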